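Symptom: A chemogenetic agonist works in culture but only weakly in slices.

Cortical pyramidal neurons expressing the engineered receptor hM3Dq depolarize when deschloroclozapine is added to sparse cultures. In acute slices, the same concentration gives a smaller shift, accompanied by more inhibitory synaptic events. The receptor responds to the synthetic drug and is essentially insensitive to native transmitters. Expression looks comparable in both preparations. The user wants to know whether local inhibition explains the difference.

The usual approach is to block inhibition and repeat the dose. Its flaw is that it can miss a response already saturated by modulator made within the tissue. Here, however, the slice makes nothing that appreciably activates this receptor, so proceed without a synthesis-blocking step.

Add GABA receptor antagonists, let the baseline settle, and apply the same agonist concentration to a fresh slice. Compare the change in potential between spikes with that in unblocked slices. A larger depolarization supports opposing inhibition. If the response stays small, check drug access and differences caused by culturing.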